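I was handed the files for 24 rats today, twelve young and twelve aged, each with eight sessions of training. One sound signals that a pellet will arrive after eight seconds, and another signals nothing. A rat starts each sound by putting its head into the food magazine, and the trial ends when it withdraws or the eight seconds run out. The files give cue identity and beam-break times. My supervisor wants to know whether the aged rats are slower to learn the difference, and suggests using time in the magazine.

Before I settle on time, could learning be showing up somewhere else? That happens when a cue plays while a rat is free to come and go. One animal waits at the magazine, another checks it repeatedly, and a third just gets there earlier, so time alone misses some learners. In that situation I would report entries, time and latency, and add first principal component scores fitted to each rat's own standardized trials.

Here, though, the rat's entry starts the cue and its first withdrawal ends the trial. Every trial therefore has exactly one entry, and there is no delay between cue onset and arrival. Neither can vary with the sound. I couldn't even z-score those columns, since their standard deviations are zero. The rat's choice is how long to stay, so time is the right measure, and I'll proceed as suggested.

1. I'll check that each trial has a valid start and end, and flag any beam faults.
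2. I'll calculate percentage time as 100 × seconds in the magazine during the cue ÷ 8. Stopping at cue offset keeps eating out of the score. Quick withdrawals stay in, because leaving during the unrewarded sound is what a learner should do.
3. I'll average by rat, cue and session, and plot each animal's two curves.
4. I'll run a mixed ANOVA with age between subjects and cue and session within subjects. I'll inspect the residuals, especially if rewarded trials bunch at the ceiling, and correct for nonsphericity if needed.
5. I'll read age × cue for a difference in overall discrimination, and age × cue × session for a difference in how it develops. The curves will show whether any difference means that the aged rats lag.
6. I'll report the rewarded minus unrewarded difference across sessions for each group, with confidence intervals.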